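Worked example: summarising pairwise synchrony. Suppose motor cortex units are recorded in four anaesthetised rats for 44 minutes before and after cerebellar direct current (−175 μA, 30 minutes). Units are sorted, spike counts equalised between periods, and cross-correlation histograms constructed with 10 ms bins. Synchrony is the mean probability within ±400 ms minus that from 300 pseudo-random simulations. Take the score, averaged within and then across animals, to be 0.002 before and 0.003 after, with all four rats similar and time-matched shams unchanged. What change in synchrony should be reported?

The first thing I would check is firing rate, because stimulation could make units fire faster, and more spikes give more chance coincidences. To explain your result, that effect would have to add 0.001, half the baseline score, after correction. You have equalised spike counts between periods of equal length and subtracted a simulated chance level, so little of it should remain. Thinning spikes cannot undo every change in firing pattern, but a rate increase alone is an unlikely explanation.

Anaesthetic drift could also matter, since slow cortical oscillations contribute heavily to correlations over ±400 ms. Drift large enough to produce this rise should have appeared in the time-matched shams, however, and they were unchanged. The similar response in all four rats also shows that no single animal is driving the average.

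Report that chance-corrected synchrony rose from 0.002 to 0.003 after stimulation, an absolute increase of 0.001, or about 50% of baseline, in four rats, with no change in shams. Calculate the percentage from the unrounded scores, and describe the measure as excess co-firing probability averaged over ±400 ms so that readers know its timescale.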